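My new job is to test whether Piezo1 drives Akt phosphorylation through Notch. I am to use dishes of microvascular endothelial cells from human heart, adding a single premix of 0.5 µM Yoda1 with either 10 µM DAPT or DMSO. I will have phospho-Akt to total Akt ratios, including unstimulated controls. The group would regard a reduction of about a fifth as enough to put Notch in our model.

DAPT goes in with the Yoda1, and in these cells at this agonist dose, that lowers the calcium response. I should expect to lose around 30%, though the figure isn't well supported. I don't know whether that could cost a fifth of the Akt signal, so the planned blot can't settle the question.

I need calcium traces for each inhibitor and vehicle, using the same premixes. I'll load 2 µM fura-2-AM for an hour, wash for half an hour, take a minute of baseline and stimulate, keeping some wells free of Yoda1. Then I'll compare baseline-subtracted 340/380 areas. I can't subtract one percentage from the other, since Akt needn't follow calcium in proportion.

I'll also order GI254023X. At 5 µM it inhibits ADAM10 and suppresses Notch1 cleavage here with no detectable calcium change. I'll verify both blocks by blotting cleaved Notch1 against the shared DMSO control.

If my calcium falls with DAPT, the pathway enters our model only if a blocker that spares my calcium also reduces phospho-Akt. If only DAPT works, I'll tell the group it is inconclusive.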